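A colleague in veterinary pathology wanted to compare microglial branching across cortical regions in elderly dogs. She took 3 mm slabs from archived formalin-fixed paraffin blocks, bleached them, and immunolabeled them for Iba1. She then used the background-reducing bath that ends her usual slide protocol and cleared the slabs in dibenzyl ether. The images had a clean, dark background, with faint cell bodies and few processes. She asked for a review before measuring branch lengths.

These images should not yet be read as sparse branching. Check whether the final bath contained copper sulfate. Applied after labeling, copper costs thin sections only modest signal, but in cleared slabs it suppresses the stain together with the autofluorescence. Fine processes could disappear, and further washing may not recover them.

Repeat with unstained slabs and move the copper ahead of all antibodies. After bleaching and washing, gently shake them in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours in darkness at room temperature. Follow with two hour-long PBS washes and an overnight wash, then label and clear. Pigment stays suppressed for weeks, so drop the final bath.

This advice comes from qualitative observations in human tissue, and laboratories have not all found the same thing. Verify it in dog cortex using matched pretreated and untreated slabs, with no-primary controls and unchanged imaging settings. Measure background and background-subtracted Iba1 signal separately, both superficially and centrally. Adopt the pretreatment if pigment weakens and labeling is preserved.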